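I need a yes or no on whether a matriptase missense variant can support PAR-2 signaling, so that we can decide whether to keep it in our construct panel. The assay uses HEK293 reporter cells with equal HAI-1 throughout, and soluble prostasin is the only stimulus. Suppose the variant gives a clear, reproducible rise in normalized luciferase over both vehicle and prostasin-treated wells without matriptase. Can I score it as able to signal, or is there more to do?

The known trouble with soluble prostasin in this assay is that it can miss activity. In HEK293 cells, R614Q matriptase, which is locked in its uncleaved form, gives no response to a soluble preparation that stimulates wildtype. It nevertheless signals when the cells also make active, membrane-anchored prostasin and HAI-1. A silent activation-site mutant would therefore call for cotransfection before anyone judged it nonfunctional.

In the case you describe, the variant responds, so there is no negative result to explain. The vehicle comparison shows that the rise follows prostasin addition, and the wells lacking matriptase show that it depends on your construct. Together they answer your question, and a cotransfection arm is unnecessary.

Report the normalized response beside those two controls, naming the cells and the stimulus. Word the conclusion as "supports PAR-2 signaling in response to soluble prostasin," since a positive score does not by itself demonstrate full wildtype function. Mark the variant as a yes and keep it in the panel.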